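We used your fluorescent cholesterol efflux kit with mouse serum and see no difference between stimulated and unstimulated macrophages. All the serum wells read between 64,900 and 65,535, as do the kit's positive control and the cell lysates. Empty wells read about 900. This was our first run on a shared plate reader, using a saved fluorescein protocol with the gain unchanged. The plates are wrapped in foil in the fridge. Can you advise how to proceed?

Your readings are saturating the detector, most likely because the saved gain is too high. The value 65,535 is the maximum a 16-bit reader can report, so any difference between stimulated and unstimulated cells is hidden. Those numbers cannot be corrected, but you can probably rescue the experiment by rereading the plates today.

Let them reach room temperature in their foil, then check for condensation, bubbles and evaporation. Make a copy of the protocol and confirm the wavelengths against the kit insert (fluorescein settings of about 485 nm excitation and 520 nm emission usually suit green cholesterol labels). Run automatic gain adjustment on the wells you expect to be brightest, usually the lysates, or lower the gain manually until the highest reads about 45,000 to 50,000. Read all media and lysates at that same fixed gain, since the calculation combines them.

If the wells still saturate at low gain, dilute portions into a fresh black plate, using the matching medium or lysis buffer, and correct for the dilution. A twofold dilution should halve the blank-subtracted signal, which confirms that you are in the linear range.

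Subtract the appropriate medium or lysis buffer blank, and correct for the fraction of each sample you read. Percent efflux is 100 times the medium signal divided by the sum of the medium and lysate signals. Then subtract the efflux in the corresponding no-acceptor wells.

If the positive control is clearly above the no-acceptor wells but stimulation still has little effect, include purified apoA-I at 10 to 20 µg/mL next time, with and without stimulation. Mouse serum supports considerable ABCA1-independent efflux, so apoA-I is the clearer test of induction. If the positive control also fails, repeat with fresh cells and send us the raw readings, plate map, reader settings and kit lot number.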